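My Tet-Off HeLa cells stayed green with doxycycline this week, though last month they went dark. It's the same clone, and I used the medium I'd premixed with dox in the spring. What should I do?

Make fresh doxycycline and add it to fresh medium, because the dox in your spring bottle has most likely decayed. It loses activity in medium over weeks in the fridge, faster with light and repeated warming. The bottle could still have had enough last month and since slipped below what's needed to keep Tet-Off shut.

Dissolve new powder at 1 mg/ml in water, filter sterilise it, and keep small, foil-wrapped aliquots at minus 20 °C. Split the cells into four wells: no dox, the old medium, and fresh dox at 100 ng/ml and 1 µg/ml. Replace the medium every 48 hours and compare them at three to five days, by flow or at a fixed camera exposure. Keep the cells dividing, since ordinary GFP has a half-life of about a day and fades largely by dilution. If fresh dox turns them dark while the old medium leaves them green, you have your answer and can discard the bottle.

If they're dimming but slowly, you're probably seeing leftover GFP, particularly if they started brighter or more confluent than last month. Split them and allow a few more days. For a quicker answer, qPCR for GFP after 24 hours of dox should show a large drop well before the fluorescence goes.

If they're still bright after a week in fresh dox, suspect the culture. A bright subpopulation among dark cells suggests that some have escaped regulation or that another green line has got in, while uniform brightness makes a flask mix-up worth checking. In either case, thaw an early vial and test it alongside, which is quicker than rescuing this culture. Reclone only if the early stock is mixed too.

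From now on, add dox to just the medium you need that day. If you're waiting on a delivery, a neighbour's recently made frozen stock will do, as will fresh tetracycline at 1 to 2 µg/ml, replaced daily.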